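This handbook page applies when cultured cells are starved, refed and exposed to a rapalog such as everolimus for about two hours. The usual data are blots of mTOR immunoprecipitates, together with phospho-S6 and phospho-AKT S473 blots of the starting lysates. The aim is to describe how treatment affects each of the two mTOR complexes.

Co-precipitated bands come from complexes that withstand extraction, whereas phospho bands come from the interplay of kinases, phosphatases and feedback. Either can change without the other, so a rapalog's signaling selectivity does not predict the pull-down.

1. Treat both Rictor and Raptor as outcomes. Everolimus can deplete both from the precipitate while phospho-AKT holds, which makes Rictor an unsafe control.
2. Compute partner/precipitated mTOR and divide the drug value by the vehicle value. This corrects for uneven capture.
3. Harvest an hour after refeeding and include starved cells. Refeeding itself raises Rictor recovery, and a drug might merely prevent that gain.
4. Collect four or more matched biological replicates, because modest changes escape single blots.
5. Confirm with a reciprocal IP, and include an ATP-competitive inhibitor at its lowest effective dose. This comparator tests whether kinase inhibition alone accounts for the loss.
6. Record decreases as reduced recoverable association, since complexes may have separated during lysis.

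These expectations derive largely from one mouse fibroblast line in digitonin. Retest them with your own cells, buffer and feeding schedule.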